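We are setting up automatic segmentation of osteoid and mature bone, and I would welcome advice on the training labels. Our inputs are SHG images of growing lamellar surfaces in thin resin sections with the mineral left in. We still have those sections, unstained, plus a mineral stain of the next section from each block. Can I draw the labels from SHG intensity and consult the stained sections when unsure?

Build the labels from mineral maps of the imaged sections themselves. Intensity invites the wrong call here, because fibril-poor deep osteoid is likely to be brighter than the densely fibrillar bone beside it. Its molecules seem sufficiently aligned to generate SHG, and the bone may lose signal to mineral. Your stained neighbors cannot settle a boundary around a band only about 8 µm across.

First, send the original sections for backscattered electron imaging. Next, pick osteocyte lacunae visible in both images and fit the registration to those. Leave the tissue margins out of the fit, as osteoid can vanish in high-energy backscatter. Then label fully mineralized matrix as bone and the adjacent SHG-positive, mineral-poor band as provisional deep osteoid. Give the roughly 10 µm mineral gradient its own class.

Before training, divide background-subtracted osteoid intensity by background-subtracted bone intensity in similarly oriented neighboring patches. I expect values above one, but the evidence is modest, so check every animal. Include any forming surfaces that lack the band, so that your model does not learn to invent it.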